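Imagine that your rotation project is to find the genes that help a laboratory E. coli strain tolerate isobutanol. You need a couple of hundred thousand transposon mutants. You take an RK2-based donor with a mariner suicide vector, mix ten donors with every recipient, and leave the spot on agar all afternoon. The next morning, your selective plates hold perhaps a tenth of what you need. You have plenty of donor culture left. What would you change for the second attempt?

I suspect you would add more donors. But think about the recipient. Had it received natural RK2, it would make TrbK, an exclusion protein that discourages further mating. Your vector lacks that gene, so donors keep engaging the cell, sometimes until it dies. We call that lethal zygosis.

So send trbK in with the transposon, behind a promoter and ribosome-binding site the recipient can use. Leaving it in the donor achieves nothing, and neither does letting restriction enzymes or CRISPR destroy it on arrival. Between the transposon ends it stays for good, which might affect fitness. The backbone is an unproven alternative that you would have to test alongside.

How do you know it helped? Try both vectors, original and protected, at one and ten donors per recipient, three times each, with identical recipient input and timing. Select against donors and divide surviving recipients by a no-donor control. Also count mutants per spot, because percentages hide the dead. If survival stays low, ease the ratio or time. Once it recovers, tune the transposase and count distinct insertions.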